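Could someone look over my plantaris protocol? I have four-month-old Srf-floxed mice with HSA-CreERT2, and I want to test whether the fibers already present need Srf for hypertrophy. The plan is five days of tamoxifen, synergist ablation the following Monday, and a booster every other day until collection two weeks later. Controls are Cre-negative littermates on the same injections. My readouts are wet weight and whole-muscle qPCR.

Drop the boosters and move the induction earlier. After ablation, satellite cells start differentiating and activate the promoter that drives your Cre. Boosters can then knock out Srf in those cells and in any new fibers they build. Losing fusion can cost more than half of the growth in fiber area, weaken Akt signaling and increase fibrosis, so you could get a convincing phenotype from the wrong cells. Cre-negative controls would not expose that.

Here is how I would run it.

1. Call surgery day 0 and inject daily from day −18 through day −14.
2. Leave the mice alone for two weeks. That gap is a cautious choice rather than a proven optimum, and a stable protein may take longer to decay.
3. Withhold tamoxifen from the operation until collection. This is the essential change.
4. Validate the knockout in unoperated muscle. Your qPCR after overload will pick up progenitors, added nuclei and infiltrating cells, so a rebound does not mean Cre failed.
5. Use in situ hybridization to see how much Srf returns within fibers. Expect most fibers to gain a nucleus, although BrdU in single sections will miss many. Calculate the unrecombined fraction as 1 − e × N0/N1, with e the initial efficiency, N0 the sham nuclei per fiber and N1 the overloaded count. Normal growth with substantial re-expression settles nothing.
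6. Sort myogenic cells at days 3–7, keeping the differentiating ones, and assay the deleted allele. Tamoxifen-dependent recombination calls for a longer washout.
7. Score cross-sectional area, because wet weight can climb without fibers enlarging. Stain for embryonic myosin near day 7 to identify new fibers, as it is mostly gone by day 14.

The case for deletion before fusion is indirect, and not every lab sees the same thing, so use step 6 to check your own colony.

If you fear that new nuclei will hide an effect, keep boosters in a separate group and report it as a knockout in fibers plus differentiating progenitors. A Pax7-CreERT2 cohort helps tell those contributions apart.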